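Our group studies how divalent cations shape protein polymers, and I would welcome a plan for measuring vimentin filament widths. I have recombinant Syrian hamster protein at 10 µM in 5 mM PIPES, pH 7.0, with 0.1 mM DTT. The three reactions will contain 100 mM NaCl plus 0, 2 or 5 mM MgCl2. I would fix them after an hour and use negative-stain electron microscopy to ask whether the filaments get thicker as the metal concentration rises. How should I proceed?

Negative-stain electron microscopy suits this experiment. It becomes misleading when zinc is used to assemble this protein in low-salt buffer, because the grids then carry little material even though the vimentin associates and forms long, thick fibres on glass. Your reactions use NaCl and MgCl2. Both induce regular filaments that show well on grids, so follow the standard procedure.

1. Divide one protein stock among the three conditions. Add the salts in equal volumes so that the final vimentin concentration is the same throughout.
2. Incubate for an hour at your usual assembly temperature, staggering the starts to give every tube the same time.
3. Fix each reaction by your normal protocol, with the same fixative concentration and duration.
4. Apply a drop to a glow-discharged, carbon-coated grid and let it adsorb. Blot, wash, apply your usual negative stain, blot again and air-dry.
5. Survey each grid at low magnification to find evenly stained areas. Record fields from several squares at one calibrated magnification high enough to define the filament edges.
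6. Measure width at right angles to the filament axis, avoiding crossings and overlaps. Take several readings along each filament and average them to give one value per filament.
7. Repeat with independently assembled reactions, and treat each reaction as a replicate when comparing conditions.

Individual vimentin filaments are roughly ten nanometres across, so the electron microscope provides the resolution your question needs. The sample with NaCl alone supplies the baseline, and a consistent shift towards larger widths in the other two would show thickening with magnesium.

Go ahead with the three sets of grids, and plot filament width against MgCl2 concentration directly from the micrographs.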